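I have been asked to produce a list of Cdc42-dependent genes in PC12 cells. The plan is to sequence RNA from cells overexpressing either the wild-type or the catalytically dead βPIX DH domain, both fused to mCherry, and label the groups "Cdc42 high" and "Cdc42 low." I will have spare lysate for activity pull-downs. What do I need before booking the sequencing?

I should add mCherry alone and compare GTP-bound over total Cdc42, keeping transfection and collection times identical. My "low" group could be high: dead βPIX DH activates Cdc42 in PC12 cells, probably by relieving myosin II's inhibition of resident exchange factors. Genes responding to both fragments could then vanish from my list. Labs disagree on this effect, so I need my own measurement. I'll also compare myosin IIB bound per endogenous βPIX, perhaps by immunoprecipitating with an antibody recognizing a region outside DH. I'll sequence all three groups and label them by measured activity.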